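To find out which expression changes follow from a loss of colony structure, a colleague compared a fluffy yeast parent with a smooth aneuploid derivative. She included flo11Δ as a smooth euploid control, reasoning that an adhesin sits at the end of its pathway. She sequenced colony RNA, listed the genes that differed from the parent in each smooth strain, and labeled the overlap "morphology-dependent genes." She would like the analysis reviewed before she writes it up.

The label goes beyond the evidence, which shows only that deleting FLO11 reproduces the shared changes. Despite its downstream position, losing Flo11 can alter many genes and repress the regulators TEC1 and MGA1. An aneuploid that represses FLO11 may share this response even if smoothness has almost no effect.

She needs a smooth mutant that largely preserves FLO11 expression. Two independent cis3Δ isolates are a good start, although she must check both properties because that choice rests on one background and growth condition. She should sequence them alongside the other strains, exclude the extra chromosome from normalization, and correct its genes for dosage. She should then plot each deletion's log2 fold changes from the parent against the aneuploid's, comparing magnitudes among the top responders.

The equally smooth mutant with the least response gives her best estimate of morphology's contribution, since a true shape effect should appear in every smooth strain. If her aneuploid represses FLO11, changes shared with flo11Δ but absent from that quiet control are consistent with reduced Flo11. They may even include regulators that help cause smoothness.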